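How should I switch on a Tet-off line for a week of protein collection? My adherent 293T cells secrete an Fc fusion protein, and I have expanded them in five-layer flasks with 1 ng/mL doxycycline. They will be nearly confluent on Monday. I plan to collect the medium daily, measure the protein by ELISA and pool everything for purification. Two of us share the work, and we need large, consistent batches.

Pour off the old medium gently and replace it straight away with warm, doxycycline-free complete medium, about 0.2 mL/cm². Don't rinse in between. Level the layers, discard the medium at 24 hours and refeed, then collect and refeed daily from 48 hours until much of the sheet starts lifting.

A PBS rinse is tempting because doxycycline is what keeps your gene off. But the concentration left is just the starting concentration × retained volume / (retained volume + fresh volume). If 3 mL stays behind and you add 147 mL, you have 0.02 ng/mL, apart from drug inside the cells, and Tuesday's change cuts that again. Meanwhile, 293T cells grip plastic poorly. Rinsing tends to make the week's yield smaller and less consistent, probably because each person loosens the sheet to a different degree.

The support for this is limited and comes from one vector-producing pool, so try a few flasks each way with your line. Count floating cells at each collection, and compare ELISA concentration × volume, summed over all days and divided by growth area.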